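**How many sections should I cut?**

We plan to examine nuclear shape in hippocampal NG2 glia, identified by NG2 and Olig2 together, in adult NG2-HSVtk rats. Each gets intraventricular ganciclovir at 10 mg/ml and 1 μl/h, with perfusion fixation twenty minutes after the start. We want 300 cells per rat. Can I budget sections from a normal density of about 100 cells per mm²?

**Best answer**

Pericytes also carry NG2, but your Olig2 stain keeps them out of the tally.

More relevant is that you're applying a drug that kills dividing cells to a population that divides to repair its losses. Given time, deaths can draw resting cells into danger. That is probably why this infusion can remove about 85% of hippocampal NG2 glia in a day and over 99% in two, although labs differ, and anyone infusing that long should check by counting.

Such escalation needs cells to die and their neighbors to begin copying DNA, which takes hours. You fix at twenty minutes, when only the under 1% already dividing could be vulnerable. Use the normal density: 300 cells requires about 3 mm² of hippocampus per rat, plus your usual spares for torn sections.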